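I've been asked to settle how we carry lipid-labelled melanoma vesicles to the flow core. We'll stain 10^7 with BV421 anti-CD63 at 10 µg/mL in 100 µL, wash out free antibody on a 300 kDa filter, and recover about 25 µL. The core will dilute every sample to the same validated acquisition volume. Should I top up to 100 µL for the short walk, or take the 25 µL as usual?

A concentrated sample invites worry about coincident events, but both versions will be equally dilute when read.

The sight of 10^7 vesicles in 25 µL does remind me that small reactions can underlabel particular targets. Staining at that volume can lower CD63 positivity about fourfold while leaving CD81 and CD9 alone, and twice the antibody concentration may not help.

Whatever its unknown cause, that loss requires the volume to be small while antibody is binding. Ours binds in 100 µL, and we reach 25 µL only with staining finished and free antibody gone. Adding buffer then can't label any more vesicles, so it would just be another pipetting step. I'll keep the 45-minute stain, wash as usual, and carry the 25 µL over in the dark.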